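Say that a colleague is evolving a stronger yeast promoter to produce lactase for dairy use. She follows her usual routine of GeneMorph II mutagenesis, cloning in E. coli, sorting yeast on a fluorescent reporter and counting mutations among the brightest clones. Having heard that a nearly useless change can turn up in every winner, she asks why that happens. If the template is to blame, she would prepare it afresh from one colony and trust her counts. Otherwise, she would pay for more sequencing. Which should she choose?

The immediate explanation is known: the change can be common in the library before selection, so otherwise different winners inherit it. How it becomes common is unsettled. PCR might enrich a minor template variant, although that has not been demonstrated. The variant might also be more abundant in the template than it looks, or spread during cloning or growth in E. coli.

The weak point in her plan is that it depends on a particular cause. A fresh single-colony preparation is not an established cure, and sequencing it would not give the library's composition. Sampling the finished pool exposes a dominant change by whichever route it arrived.

She should therefore pay for the sequencing. She needs to reserve part of the pool going into the sorter and read about four random clones. If they have the change her winners share, it is probably background, and the winners' other changes deserve attention first. Otherwise it remains a contender. She should then place each contender, and the shared change, alone in the verified parent promoter and credit those that raise expression.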